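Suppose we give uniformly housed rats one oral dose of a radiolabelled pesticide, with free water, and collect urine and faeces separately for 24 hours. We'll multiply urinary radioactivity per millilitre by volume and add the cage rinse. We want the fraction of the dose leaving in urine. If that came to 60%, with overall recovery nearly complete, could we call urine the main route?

Best answer: Yes. You are bringing in a second measurement, which always carries error of its own. That can be a bad bargain when its purpose is to cancel noise that is already small. In uniformly housed rats, multiplying 24-hour concentrations by volume can weaken dose correlations, probably because collection error outweighs the remaining dilution.

But that concern requires a choice between two possible markers of dose. You want an excretion fraction, for which volume is part of the definition. Concentration alone can't say how much left the animal, however well it correlates with anything.

Calculate the amount as planned and divide by the radioactivity given to each rat. With your supposed recovery, you could report urine as the main route for the pesticide and its labelled metabolites together.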